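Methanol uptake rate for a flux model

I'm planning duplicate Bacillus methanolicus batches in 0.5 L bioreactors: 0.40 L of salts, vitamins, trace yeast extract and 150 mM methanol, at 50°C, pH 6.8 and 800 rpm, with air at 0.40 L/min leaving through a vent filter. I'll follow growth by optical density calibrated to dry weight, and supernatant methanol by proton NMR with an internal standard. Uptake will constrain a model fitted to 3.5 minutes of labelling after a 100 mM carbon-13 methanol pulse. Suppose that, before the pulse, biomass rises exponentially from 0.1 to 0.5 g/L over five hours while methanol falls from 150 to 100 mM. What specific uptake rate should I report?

Let's start with the direct calculation. Growth is ln(5)/5, or 0.32 per hour, so integrated biomass is 0.4/0.32, about 1.24 g·h/L. Dividing the 50 mM fall by that gives 40 mmol per gram per hour. This assumes that all the missing methanol entered cells, yet we are blowing one liquid volume of air per minute through warm broth with no condenser described.

How much could leave that way? At 50°C, methanol's gas-to-liquid concentration ratio is roughly 0.0007. With 60 volumes of air per hour approaching equilibrium, we lose roughly 4–5% per hour. At an average of 125 mM for five hours, that is about 25–30 mM, or half the observed fall. The NMR internal standard cannot correct this, because the loss precedes sampling. Water evaporation doesn't cancel it either, since that concentrates the broth by only about 3%.

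We can cross-check with carbon. The new biomass contains roughly 16 mM carbon, so if around 60% of consumed carbon becomes biomass, the cells need about 27 mM methanol. Trace yeast extract changes that little. Both estimates put true consumption near 25 mM. Although stripping is negligible during 3.5 minutes of labelling, our constraint comes from five hours, so the model would inherit the error as inflated fluxes, probably including excess oxidation to carbon dioxide.

We should therefore not report 40 as uptake. The likely value is roughly 20 mmol per gram dry weight per hour, but the reportable number needs a measured correction. We run cell-free medium with identical volume, temperature, stirring, airflow and exhaust, and fit its first-order loss constant, k. Uptake is then 50 mM minus k times the culture's integrated methanol concentration (about 640 mM·h), all divided by 1.24 g·h/L.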